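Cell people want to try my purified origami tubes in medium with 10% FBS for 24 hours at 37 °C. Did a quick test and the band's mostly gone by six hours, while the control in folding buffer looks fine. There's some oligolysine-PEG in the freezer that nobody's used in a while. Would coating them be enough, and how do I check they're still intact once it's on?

Probably, yes. Oligolysine-PEG protects against both likely culprits, serum nucleases and the low magnesium in medium, and 24 hours is realistic. Frozen stock usually keeps well, but check that it's the usual K10-PEG5K and test it first.

Mix it with the tubes at about one lysine amine per DNA phosphate and leave for 30 to 60 minutes at room temperature. Try ratios of 0.5, 1 and 2, and take the lowest that fully shifts the band without clumping. Coated origami often stays in the well and stains weakly, so a missing band doesn't mean degradation.

- Incubate coated and bare tubes in the cell group's actual medium at 37 °C, sampling at 0, 6 and 24 hours.
- Stop the nucleases with proteinase K, then strip the coat with excess chondroitin sulfate or dextran sulfate, keeping magnesium at folding levels.
- Run a gel beside untreated origami and a coated, stripped sample that never saw serum, which shows your recovery.
- Confirm the shape at 24 hours by negative-stain TEM.

If they still degrade, try medium without serum. Survival there points to nucleases, so use less FBS if the cells allow. For stronger protection against either cause, crosslink the coat with glutaraldehyde and wash thoroughly, though you'll then need TEM because it won't strip. Give the cell people a polymer-only control too.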